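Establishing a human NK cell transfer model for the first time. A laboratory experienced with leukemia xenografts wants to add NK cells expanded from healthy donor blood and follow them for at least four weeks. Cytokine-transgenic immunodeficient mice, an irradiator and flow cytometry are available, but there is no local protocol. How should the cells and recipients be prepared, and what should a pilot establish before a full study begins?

I would start with a single dose of 10 million expanded NK cells intravenously in 8 to 12 week old human IL-15 transgenics, such as NOG-IL-15, which usually support them for four weeks without cytokine injections. NSG-Tg(Hu-IL15) also works but sustains fewer circulating cells.

Isolate NK cells by negative selection and expand them for about 14 days with irradiated membrane-bound IL-21 K562 feeders and 100 IU/mL IL-2. Feeder-free culture with IL-15 is simpler but yields less. Highly activated cells from some donors cause marked weight loss within 48 hours, especially after irradiation, so wash and rest them in medium with serum but no cytokines for the final two to four days. Responses may vary with donor and expansion method, so check that CD69 falls and killing holds. Require over 90% viability and purity, negative mycoplasma and ideally under 0.1% T cells, repeating CD3 depletion if needed to prevent GVHD. Wash, filter and inject slowly in 200 µL within 30 minutes. Give scid-based recipients about 1 Gy (0.9 Gy for NOG-IL-15) around four days before.

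Pilot 5 and 10 million cells with and without irradiation, using three or four mice per group plus irradiated vehicle controls, then repeat the best condition with two more donors. Weigh daily for a week, then three times weekly. Bleed weekly for mouse and human CD45, CD56, CD16 and CD3, using counting beads because irradiation distorts percentages. At four weeks, examine spleen, marrow and liver, and test recovered cells against K562.

Proceed once you have reproducible persistence, retained function, under 10% weight loss and no T cell outgrowth. Drop irradiation if it adds little, and dose weekly if numbers fade. Check your leukemia's growth in this strain too, and bank enough cells from each donor for the whole study, preferably before expansion.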